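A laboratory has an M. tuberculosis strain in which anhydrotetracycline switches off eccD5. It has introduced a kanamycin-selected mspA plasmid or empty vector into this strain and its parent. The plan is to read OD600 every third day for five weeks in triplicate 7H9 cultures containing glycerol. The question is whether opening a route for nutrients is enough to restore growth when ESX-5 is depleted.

Each growth curve reflects both the nutrients and the inhibitors that reach the cells. In 7H9, copper at about 4 µM and zinc at about 3.5 µM can each inhibit the conditional porin strain, even unrepressed, while iron does not. The parent with MspA is unaffected and gives no warning. A fair measure of rescue therefore requires omitting zinc as well as copper, which leads to these steps.

1. Per litre, combine 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂. Include 0.5% glycerol and 0.01% tyloxapol, but no copper, zinc, iron, albumin enrichment or Tween.

2. Since even the parent grows more slowly and less densely here, make comparisons within one medium. If growth is inadequate, first restore 40 mg/L ferric ammonium citrate.

3. Since existing EccD5 takes time to disappear, give the repressed cultures 100 ng/mL anhydrotetracycline for three days beforehand. Wash all cultures, inoculate at OD600 0.01 and renew the drug weekly.

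4. Grow all four strains with and without repression, including glycerol-free controls. Keep kanamycin equal, because it can chelate copper and mask sensitivity.

5. Since the evidence comes from one strain on glycerol, with no known threshold, test each metal separately. Use 1 mg/L of the copper or zinc sulfate hydrate, or 40 mg/L ferric ammonium citrate. Suspect metals whenever the unrepressed porin strain falls behind its vector counterpart.

6. Conclude that rescue occurred if the repressed porin strain grows like the unrepressed controls, the repressed vector strain stays inhibited, and nothing grows without glycerol.

7. Exclude other routes to the same curve. Confirm continued EccD5 depletion by immunoblot, and check for the lipid PDIM, since losing it raises permeability independently. Treat growth after a long lag as possible adaptation or suppressor mutation.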